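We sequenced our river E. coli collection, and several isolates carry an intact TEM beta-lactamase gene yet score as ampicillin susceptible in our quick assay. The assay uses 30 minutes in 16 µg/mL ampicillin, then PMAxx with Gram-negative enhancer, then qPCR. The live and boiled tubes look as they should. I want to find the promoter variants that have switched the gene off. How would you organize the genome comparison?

A variant search now could assign a genetic cause to susceptibility that these isolates do not have. Following ampicillin, the enhancer can let PMAxx suppress even resistant cells to the boiled level. Neither of your controls tests for that, since neither contains a living cell stressed by the drug.

Treat the phenotypes as indeterminate and check them first. Take one confirmed resistant strain and one susceptible strain through your incubation, with and without ampicillin. Divide each suspension among no dye, 25 µM PMAxx, and PMAxx with 1× enhancer. After ten minutes in the dark and ten under light on ice, calculate ΔCt as dyed Ct minus undyed Ct.

If the resistant strain's ΔCt jumps only when drug and enhancer are combined, you have found an assay artifact. Adopt the treatment that leaves it resembling live cells while shifting the susceptible strain, most likely PMAxx alone, and include that exposed pair in every batch. Repeat this exercise for any new drug, because tetracycline can require enhancer to separate the pair.

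The effect is documented in very few strains and may depend on resistance mechanism. Run broth microdilution on your discordant isolates, and compare promoters only for those that remain susceptible.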